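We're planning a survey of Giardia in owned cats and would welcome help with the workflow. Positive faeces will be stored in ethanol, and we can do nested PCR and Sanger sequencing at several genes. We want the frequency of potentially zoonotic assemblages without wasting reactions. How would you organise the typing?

Most people would sequence 18S and β-giardin and save a third gene for breaking ties. That loses assemblage B, because cats with matching, clean F sequences can give B at glutamate dehydrogenase (GDH). My money is on the assays preferring different assemblages, though I wouldn't rule out flukes from scant template.

Do 18S first, including the 5′ positions diagnostic for F, then both other genes on every cat. Only about one GDH attempt in five will work, but keep it in, as it finds B the others miss. My own inclination is to score everything that appears at any gene. Repeat disagreements with blanks.

Before believing negatives, challenge each assay with pure B and B/F mixtures at several ratios and dilutions in faecal extract, using replicates and blanks. If B goes missing, my first try would be another assay for steady losses or more replicates for patchy ones, leaving those cats undetermined meanwhile.

Order reagents for three genes per cat, and publish the frequency as a minimum, showing which genes gave sequence.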